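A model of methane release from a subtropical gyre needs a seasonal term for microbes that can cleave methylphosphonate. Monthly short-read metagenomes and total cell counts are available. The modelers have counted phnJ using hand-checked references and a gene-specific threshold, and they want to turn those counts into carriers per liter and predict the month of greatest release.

The forecast inherits any error in the carrier fraction. Each carrier contributes phnI, phnJ and phnM together, so all three should yield the same fraction: hits divided by length and copies per carrier, over the average hits per length of universal single-copy genes.

Each search also collects its own stray matches. These are the likely, though unproven, reason that even carefully filtered phnJ can run about ten times above a partner and rise while it falls.

Compute all three fractions monthly. Supply one curve only if their levels, taxonomy and seasonality agree. Otherwise, model each, provisionally preferring lower curves with credible taxonomy.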